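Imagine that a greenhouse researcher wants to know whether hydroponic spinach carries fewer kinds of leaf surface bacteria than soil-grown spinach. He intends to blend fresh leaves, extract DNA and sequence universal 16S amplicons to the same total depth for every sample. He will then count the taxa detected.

**What would a quick count get wrong?** It would treat equal total depth as equal bacterial depth. These primers also amplify chloroplasts, so a sample rich in host DNA can appear poor in bacterial taxa.

**Which alternative deserves a trial?** Washing does. It recovers less DNA, but gives a lower chloroplast proportion than blending or swabbing in the frozen seaweeds Palmaria stenogona and Saccharina japonica. If it works by keeping host cells whole, spinach could benefit too, although the green alga Ulva lactuca shows no clear gain over blending.

**How should he choose?** He should blend three portions and wash three. Each wash takes 1.5–5 g of leaf, shaken for two hours in PBS with 1% BFR Peroxyvir biofilm remover at 25 °C and 180 rpm. After 15 minutes at 300 × g, the supernatant gets 10 minutes at 10,000 × g and 4 °C. He should extract pellets, homogenates and a blank with GeneJET Genomic, try PCR neat, 1:10 and 1:100, and sequence. He should adopt washing if it shrinks the host proportion while supplying enough bacterial reads to compare richness.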